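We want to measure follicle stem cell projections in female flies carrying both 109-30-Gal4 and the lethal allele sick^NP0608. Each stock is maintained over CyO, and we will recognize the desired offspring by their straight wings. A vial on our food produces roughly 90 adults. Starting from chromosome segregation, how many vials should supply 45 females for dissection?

Redesign this cross, because 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement sick^NP0608.

Segregation gives one dead CyO homozygote, two curly heterozygotes and one driver/mutant zygote. If the last has relative viability v, its adult share is f = v/(2 + v). Obtaining N females at A adults per vial therefore takes 2N/(Af) vials.

A neutral driver would give v = 1, f = 1/3 and three vials. Here v is about zero, so no practical number suffices, although rare survivors remain possible. Drive *sick* RNAi instead, with driver-only controls.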